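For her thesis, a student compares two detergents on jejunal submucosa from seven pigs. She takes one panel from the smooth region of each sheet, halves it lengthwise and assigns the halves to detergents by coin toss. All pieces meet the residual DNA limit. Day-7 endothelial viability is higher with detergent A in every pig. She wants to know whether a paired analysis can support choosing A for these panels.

Go ahead with the paired analysis.

1. When would lengthwise halves mislead? They mislead when one is smooth and the other wrinkled, because that difference can shift viability enough to reverse a detergent ranking.

2. Does that apply here? It does not. Both halves came from smooth tissue and were assigned randomly, so she has compared like with like.

3. What should she calculate? She should take A minus B for each pig and report the mean with its confidence interval. An interval above zero supports choosing A for this material.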